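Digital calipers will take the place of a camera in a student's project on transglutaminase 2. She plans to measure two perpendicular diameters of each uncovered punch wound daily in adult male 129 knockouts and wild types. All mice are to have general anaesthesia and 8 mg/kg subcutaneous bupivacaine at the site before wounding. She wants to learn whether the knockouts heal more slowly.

**1. Would matching caliper readings show that the gene is unimportant?**

No. Bupivacaine at the site slows early closure in these mice and can hide a real difference, because a shared drug need not affect both genotypes equally. The wounds themselves are altered, so changing instruments does not help.

**2. What should she change, and what should she calculate?**

Above all, she should inject sterile 0.9% saline instead, keeping general anaesthesia and giving every mouse the same veterinarian-approved pain relief. She should wound age-matched groups together and measure blind. Area is π × length × width ÷ 4, which she divides by its day 0 value. She then compares area under the curve for days 0–5 apart from the whole course, since closing dates miss early delays.

**3. Laboratories disagree about the drug's effect. How should she handle that?**

She should randomise extra wild types to bupivacaine or saline alongside the main experiment, expecting wider wounds with the drug over days 0–5. Even a close match would not exclude masking, so she should answer her question from the genotypes given saline.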